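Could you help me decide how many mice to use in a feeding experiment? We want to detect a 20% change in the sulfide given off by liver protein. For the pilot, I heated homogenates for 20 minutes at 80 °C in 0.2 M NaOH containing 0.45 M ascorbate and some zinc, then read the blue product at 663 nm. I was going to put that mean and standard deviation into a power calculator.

Rerun your pilot homogenates first, dropping the ascorbate. You need no reductant, and this one probably pulled your mean well down, making it a poor basis for animal numbers. Give 0.5 mg protein only 0.2 M trisodium phosphate, 0.12 M SDS and about 40 mM zinc acetate, all as final concentrations and all added before heating. Phosphate should give tighter replicates than NaOH. If you stay at 80 °C, start with an hour and find the plateau with a time course. Then calculate group size from the new standard deviation and 20% of the new mean.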